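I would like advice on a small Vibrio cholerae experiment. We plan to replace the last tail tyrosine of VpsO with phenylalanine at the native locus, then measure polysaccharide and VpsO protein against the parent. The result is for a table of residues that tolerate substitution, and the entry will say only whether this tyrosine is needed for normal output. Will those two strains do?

Yes, they answer that question. Phenylalanine mutants of VpsO become misleading when they are used to infer what phosphorylation does. In at least one strain, certain tail substitutions lower output although a dead kinase raises it, so that inference needs kinase and phosphatase mutants with intact tyrosines.

Your table asks only whether the native residue can be replaced. A drop answers that whether phenylalanine happens to imitate phosphorylation or simply harms the tail. You have no need to distinguish those possibilities.

Grow the parent and mutant side by side in at least three independent cultures. Immunoblot spotted dilutions for polysaccharide, normalise to the amount of cells, and compare spots within the assay's linear range. Report the mutant-to-parent ratio with its uncertainty, and give the VpsO protein level beside it so that readers can see whether abundance also changed.

Go ahead with the two strains. If output is reproducibly lower, enter the tyrosine as needed for normal polysaccharide output under your conditions.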